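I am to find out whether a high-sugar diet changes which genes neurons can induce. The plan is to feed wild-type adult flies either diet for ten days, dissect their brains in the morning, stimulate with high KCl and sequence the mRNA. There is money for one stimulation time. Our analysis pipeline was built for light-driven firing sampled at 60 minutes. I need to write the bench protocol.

I get a single look, and the only time on offer comes from another way of provoking the response. If my way takes longer, I will count things as absent that are merely on their way. I remember that enzyme delivered into mouse brain ventricles takes about two days to show in hippocampal neurons, so a schedule based on quick uptake in culture falsely says that it never arrives.

Light-driven firing would be my misleadingly quick guide. An hour of KCl yields mostly stress genes, with weak hr38 and sr. I would largely be comparing stress responses, and could miss a dietary effect on the activity genes.

The lag with KCl is unexplained, but it means harvesting at about 90 minutes, even though that may not be the peak. My protocol will specify 85–90 mM KCl, an equal cut in NaCl, 90 minutes of continuous incubation and immediate lysis. Each diet gets its own freshly dissected and 90-minute saline controls. Before paying for libraries, I will confirm by qPCR that hr38 is clearly induced in the normally fed group.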